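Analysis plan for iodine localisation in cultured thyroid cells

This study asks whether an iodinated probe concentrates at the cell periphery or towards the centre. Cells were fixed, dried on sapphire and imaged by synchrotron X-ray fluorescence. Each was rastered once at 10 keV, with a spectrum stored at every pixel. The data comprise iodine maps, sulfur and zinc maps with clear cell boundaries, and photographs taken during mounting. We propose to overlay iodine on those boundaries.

All the elemental maps of a given cell come from one 10 keV pass, so probe and boundary were measured at the same moment in each pixel. A direct overlay is therefore appropriate.

Acquisition order becomes a concern when the boundary requires its own scan near 5 keV. That exposure can contract fixed, dried cells, making a surface probe mapped later appear internal even after fiducial registration. Such designs should record the probe first. Our cells had no separate exposure between the two measurements, so the standard analysis will proceed.

1. We will fit each spectrum for iodine and the native elements, including calcium, whose lines lie near the iodine L lines.
2. We will segment each cell using sulfur and zinc.
3. We will apply that mask to iodine without registration or rescaling.
4. We will report iodine signal against distance from the boundary, treating each cell as one observation.

Evidence for contraction is limited and varies among facilities. As routine quality control, we will check mapped dimensions against the mounting photographs.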